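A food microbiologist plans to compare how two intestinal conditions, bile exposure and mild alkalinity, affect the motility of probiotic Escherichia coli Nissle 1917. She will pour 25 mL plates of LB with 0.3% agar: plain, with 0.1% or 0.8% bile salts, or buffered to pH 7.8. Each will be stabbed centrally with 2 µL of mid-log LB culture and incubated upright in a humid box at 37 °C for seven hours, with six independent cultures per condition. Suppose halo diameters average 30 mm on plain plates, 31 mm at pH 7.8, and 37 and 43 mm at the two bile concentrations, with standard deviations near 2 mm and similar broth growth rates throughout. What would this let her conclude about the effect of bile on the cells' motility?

The differences look real. With standard deviations near 2 mm and six cultures, the standard error of a difference is about 1.2 mm, so gains of 7 and 13 mm are well beyond noise, and they rise with dose. What needs thought is what a wider halo measures, since it depends on growth, swimming, chemotaxis and the medium the cells move through.

Faster growth could enlarge it, but the similar broth rates argue against that. A pH shift from the bile salts is also a poor explanation, because deliberately raising the pH to 7.8 added only 1 mm. Could the cells be fleeing the bile? It is mixed evenly through the plate, so there is no imposed gradient to flee along. Drying should be minor over seven hours in a shared humid box.

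The physical effect of bile on the plate is harder to dismiss. Bile salts are surfactants, so she has changed the test medium along with the cells' environment. They lower surface tension, improve wetting and may alter the properties of such a dilute gel. Cells in 0.3% agar normally swim within it, where surface tension matters little, but a 2 µL stab can leave liquid on top, and a moist, more wettable surface could let that population spread outward. This could give larger halos at higher doses, with unchanged growth and no change in how well any cell swims. The alkaline plates contain no added surfactant, so they don't control for it.

That doesn't show the effect is physical. E. coli senses bile, and a real change in swimming speed or tumbling is plausible. However, both explanations predict the diameters you describe, so more replicates wouldn't separate them.

She can confidently conclude that bile increases spreading in soft agar in a dose-dependent way, but not yet that it makes the cells more motile. Before claiming that, she should grow cells with and without bile and track their swimming speed, tumbling and motile fraction in the corresponding liquid media, where agar and wetting play no part.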